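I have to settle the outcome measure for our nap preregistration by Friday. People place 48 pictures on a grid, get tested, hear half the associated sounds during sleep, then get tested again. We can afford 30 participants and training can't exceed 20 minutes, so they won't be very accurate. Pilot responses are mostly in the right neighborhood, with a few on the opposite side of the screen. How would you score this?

I'd make drift primary: the distance between each picture's pre-nap and post-nap placements. After brief training, people retain their own slightly wrong locations, which are presumably what the sounds reactivate. Subtracting pre-nap from post-nap error can hide that stabilization, since a picture 80 px off target that slips 40 px sideways gains only 9 px of error.

Drift isn't guaranteed to be more sensitive, so check your pilot with conditions pooled. For most people, post-nap placements should lie closer to their pre-nap placements than to the targets. If they don't, or your hypothesis concerns correctness, make change in target error primary. Report both, since a stable memory can still be wrong.

Exclude likely pre-nap guesses, say errors over two standard deviations above that person's mean. Then average log(distance in pixels + 1) for each person's cued and uncued pictures, and register a paired t test as your single primary analysis. With only 24 pictures per condition, one response jumping 600 px shifts the raw mean by 25 px, and logs tame those misses. Post-nap far misses are probably forgotten or swapped pictures, and cueing might prevent them, so make their frequency a secondary outcome. Fix the cutoff now, where the main cluster of pilot errors ends.

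The median is a reasonable alternative if you mainly care about typical responses. If training leaves people guessing on a third or more of the pictures, I'd switch to the proportion placed within a fixed radius of the target, since the size of a guess tells you little. A mixture model separates guessing from precision more formally, but with so few trials it needs pooled or hierarchical fitting, and I'd keep it exploratory. Exact grid-cell scoring would waste your many near misses.

Assign cues after the first test by ranking the retained pictures on error and randomizing within adjacent pairs, so that both sets start level. Give no feedback at either test, start each picture at the center, and keep targets away from that spot. Also register a minimum cueing dose, such as one full pass in N2 or N3, and whether you'll replace people who miss it.

Thirty participants gives you 80% power for a paired effect of about 0.53, and cueing effects are often smaller. Before Friday, resample your pilot data with a small added benefit and check that the log score detects it at least as often as the alternatives.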